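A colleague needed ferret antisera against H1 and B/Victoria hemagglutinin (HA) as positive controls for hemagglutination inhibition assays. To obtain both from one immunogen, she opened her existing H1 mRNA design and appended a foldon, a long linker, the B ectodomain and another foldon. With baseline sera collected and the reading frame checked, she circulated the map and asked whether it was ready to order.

Inhibition titers raised by a fusion protein can depend on where each antigen sits in the chain. B HA is vulnerable when another domain precedes it, and surrounding it with foldons and flexible linkers does not remove that risk. Her draft could therefore yield a useful H1 control serum with little activity against B.

The review recommended one main change: start with the signal peptide and B HA, then add H1, which tolerates a downstream position. Whole ectodomains, glycine-rich linkers and repeated foldons can all stay. Any later antigen belongs at the C-terminus.

She should verify that the intact chain is secreted, then compare it with separately encoded HAs, assaying both strains. Subtracting the control's mean log2 titer from the fusion's gives d, and 2^d is the geometric mean ratio to report with its confidence interval. That check matters because the rule comes from sparse mouse evidence and may not carry over to ferrets. If the fusion falls short, she can mix separate mRNAs.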